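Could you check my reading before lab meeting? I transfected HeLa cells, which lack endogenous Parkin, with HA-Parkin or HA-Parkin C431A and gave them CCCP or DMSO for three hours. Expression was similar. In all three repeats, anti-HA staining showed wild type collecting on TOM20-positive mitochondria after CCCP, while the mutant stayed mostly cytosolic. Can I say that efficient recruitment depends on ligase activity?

Yes, report that efficient recruitment requires ligase activity under these conditions. Active Parkin deposits ubiquitin, which PINK1 phosphorylates to create more docking sites, and C431A cannot drive that feedback. The comparison becomes misleading when Parkin carries a self-associating tag, such as dimeric GST or oligomeric Ash, which lets the inactive protein accumulate on the scarce phospho-ubiquitin already present. Your constructs carry HA, a short epitope that does not self-associate, so the usual interpretation holds. Present the percentage of cells with mitochondrial Parkin for each construct beside its DMSO control.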